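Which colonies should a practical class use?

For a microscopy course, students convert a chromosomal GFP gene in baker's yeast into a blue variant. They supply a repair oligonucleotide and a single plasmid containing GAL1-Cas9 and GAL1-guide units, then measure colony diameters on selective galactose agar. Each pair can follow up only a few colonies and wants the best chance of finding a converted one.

The GAL1 promoter occurs twice on this plasmid, so recombination can divide transformants into two populations. Those with intact plasmids bear the costs of Cas9 expression and repair, growing slowly although the color change is harmless. Recombinants probably keep the marker but lose editing function, and grow quickly. Thus the same event raises diameter and lowers editing, making P(edited | small) greater than P(edited | large). Students should therefore choose small, uncrowded colonies and verify them. With one GAL1 promoter, the premise disappears: sizes still differ, but give no established clue to genotype.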